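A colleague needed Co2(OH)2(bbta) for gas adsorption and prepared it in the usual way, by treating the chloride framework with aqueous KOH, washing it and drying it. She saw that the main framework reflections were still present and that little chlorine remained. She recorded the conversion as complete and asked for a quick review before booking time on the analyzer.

Her checks show that chloride left and that some framework survived, but neither establishes bulk purity. KOH can generate significant Co(OH)2 during this exchange, probably by removing cobalt from the linker. If a tenth of the powder is nonporous, her capacities will be about a tenth too low.

I recommend starting again from desolvated Co2Cl2(bbta) with a large excess of weak base. She should leave it in 1 M aqueous ammonia, at 1 mL per mg, for 24 hours at room temperature, then filter and repeat twice with new solution. This keeps hydroxide dilute while carrying chloride away. Three days in water should follow, with daily changes and extra time if the liquid stays basic. She can then filter, rinse with methanol, activate under vacuum at 160 °C for 12 hours and store the product under nitrogen.

The case against KOH is thin and laboratories differ, so she should examine both batches for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Carbon and nitrogen analysis can flag impurities that diffraction misses.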